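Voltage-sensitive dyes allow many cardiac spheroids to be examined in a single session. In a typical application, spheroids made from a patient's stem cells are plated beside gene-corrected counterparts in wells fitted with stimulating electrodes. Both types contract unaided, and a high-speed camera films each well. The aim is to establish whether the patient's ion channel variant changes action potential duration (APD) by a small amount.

Each optical trace arises as fluorescence follows membrane voltage through diastolic drift, upstroke and repolarisation. Stimulation fixes the rate but truncates the drift, which probably explains why it can obscure APD differences. Therefore, analyse unpaced films fully, comparing APD90 at similar cycle lengths, take-off level and upstroke steepness. Add pacing around 1 Hz and lower where achievable, since spheroids with long APDs stop following rapid trains and drop out of the average. Support for this mechanism is limited, and uncalibrated dyes report only relative voltage, so verify take-off and upstroke differences with an electrode.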